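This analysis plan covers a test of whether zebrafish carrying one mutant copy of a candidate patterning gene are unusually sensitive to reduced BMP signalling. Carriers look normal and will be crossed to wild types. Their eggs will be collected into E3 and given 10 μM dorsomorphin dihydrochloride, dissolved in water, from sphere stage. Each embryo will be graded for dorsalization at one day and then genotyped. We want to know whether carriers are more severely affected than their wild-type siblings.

**Eligibility.** Only embryos dechorionated before dosing will enter the main analysis. Treating eggs as collected is reported to give much weaker dorsalization at this dose, which could leave both genotypes looking normal and hide an interaction.

**Preparation.** At about 3 hours, all groups will receive 0.5 mg/mL pronase until the first chorions collapse, followed by three E3 washes. They will stay submerged over thin 1% agarose. At sphere stage, groups of about 30 will enter 5 mL of E3 containing 5 μL of either 10 mM stock or water.

**Assay validity.** Treated wild types should be moderately dorsalized. If they are not, we will verify that chorion removal preceded exposure before considering a higher, less specific dose.

**Comparison.** Severity will be analysed by ordinal regression on genotype and clutch among treated embryos. Water controls will show background defects, and handling losses will be reported separately.

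**Uncertainty.** The chorion effect is one laboratory's unquantified finding. We will check it by dividing a spare clutch into intact and dechorionated groups, each given drug or water.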